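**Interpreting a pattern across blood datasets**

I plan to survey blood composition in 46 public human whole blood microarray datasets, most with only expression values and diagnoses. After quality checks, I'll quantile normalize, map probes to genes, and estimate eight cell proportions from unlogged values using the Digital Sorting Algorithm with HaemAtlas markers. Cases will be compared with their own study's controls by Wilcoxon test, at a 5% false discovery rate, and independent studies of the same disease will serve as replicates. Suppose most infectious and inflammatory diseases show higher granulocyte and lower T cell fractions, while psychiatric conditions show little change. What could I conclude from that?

Let's start with what the method assumes. Marker-based deconvolution works best on mixtures of distinct, stable cell types, and HaemAtlas markers come from healthy donors' purified cells. We need each marker to stay specific and keep roughly the same expression per cell. Inflamed blood partly breaks that assumption, because neutrophils become activated and immature forms appear.

Could that manufacture our pattern? We would need many lineage markers to shift together across diseases and platforms while cell proportions stayed put. Yet neutrophilia and lymphopenia are routine findings in directly counted blood during inflammation, and are easily large enough to produce this result. Activation probably distorts the size of our shifts without creating their direction. Replicate studies share the algorithm, so a second marker set or any available blood counts would be the useful check on size.

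Next, we are measuring fractions. If granulocytes start at 60% and double in number, T cells fall from 20% to 12.5% without one being lost. Our two findings could therefore be one event. And with only diagnoses, we cannot separate disease from treatment. Glucocorticoids produce this same pattern and could matter greatly in some cohorts, although they are unlikely to explain it across diverse infections too.

So we can reasonably conclude that these infectious and inflammatory conditions are associated with a shared, nonspecific shift towards granulocytes relative to T cells, which probably contributes to their overlapping expression signatures. The psychiatric cohorts show no comparably large shift, though small ones remain possible. Absolute cell numbers and causes would require counts and clinical records.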